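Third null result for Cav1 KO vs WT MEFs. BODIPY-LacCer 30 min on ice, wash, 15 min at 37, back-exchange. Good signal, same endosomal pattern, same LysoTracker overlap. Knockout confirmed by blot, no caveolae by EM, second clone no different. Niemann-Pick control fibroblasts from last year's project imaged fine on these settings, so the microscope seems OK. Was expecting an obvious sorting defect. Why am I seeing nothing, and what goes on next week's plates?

My best bet is that the assay is too gentle. Caveolae bud slowly, so a cold pulse and 15 minute chase follows a small dose through early uptake that other routes probably dominate. Lysosomal buildup in the knockout tends to need hours of excess glycosphingolipid. It isn't a universal phenotype, so test it in your MEFs. Less likely, 15 minutes is simply too early, or the MEFs have adapted. The knockout and microscope need no more checking.

Next week, plate WT and both clones at matched confluence. Give them 5 µM BODIPY-LacCer on defatted BSA continuously for three hours at 37 °C in low serum, then wash and chase without probe for one hour. Add 1 µM and overnight loading if you have room. Alongside, run the usual pulse with a 15 minute chase, where the genotypes should match, and a four-hour chase to separate load from time, plus unlabeled cells. Include the Niemann-Pick cells if available, or WT treated overnight with 2 µg/mL U18666A, to show that the assay detects missorting.

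Add 20 nM LysoTracker Deep Red late in the chase, since concentrated BODIPY bleeds into the red channel and can fake overlap. Back-exchange, image live and measure the fraction of BODIPY in lysosomes and total signal per cell. Reset exposure on the brightest sample. Look for a perinuclear, Golgi-like pool in WT, versus bright lysosomal puncta and more retained label in the knockouts.

A difference only after loading points to limited capacity, which Cav1 re-expression should rescue. If loading shows nothing and the positive control works, try acute Cav1 knockdown once, then accept the null for these cells.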